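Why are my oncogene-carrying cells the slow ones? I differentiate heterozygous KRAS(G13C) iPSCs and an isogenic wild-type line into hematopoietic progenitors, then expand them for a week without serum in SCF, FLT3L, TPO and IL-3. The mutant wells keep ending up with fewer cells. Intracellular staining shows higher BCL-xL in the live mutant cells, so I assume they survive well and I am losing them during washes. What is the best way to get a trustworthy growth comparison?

Your counts may be right. These mutants can fall behind wild type whenever IL-3 is present, even as the only cytokine. Give them just SCF plus FLT3L and they tend to have stronger signaling, more cells in S phase and less death. Not every lab sees the same thing, and the evidence rests on very few donors, so test this in your own pair.

BCL-xL cannot rule out cell loss. You stained the cells that made it to the end, which tells you nothing about how many died.

Start by sorting lineage-negative CD34+CD43+ cells and seeding the same number per well. Otherwise, the mutant's poorer progenitor production gets mixed up with its growth.

Next comes the comparison that matters most. Grow both genotypes for seven days in SCF/FLT3L, in SCF/FLT3L/IL-3 and in your current cocktail. Include each cytokine alone if you can.

Add counting beads, avoid washing afterward, and calculate cells = viable events × beads added / bead events. Work out mutant divided by wild type for every medium. If adding IL-3 takes that value below one with identical handling, the medium is driving the deficit. There is no standard size for this effect, so repeat with independent differentiations.

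In parallel lean and rich wells, measure cycling with EdU and death with Annexin V/7-AAD and sub-G1. Do not gate away dying cells. Less cycling, more death or both should account for a lower yield.

For expression, use cultured cells and compare within a donor, because fresh sorts barely differ by genotype and donor differences dominate. Raised p16 and p21 would fit stress under IL-3 without proving it.

Finally, use lean medium to study the mutant advantage. Rich medium gives better viability for drug screens, provided each genotype has its own vehicle baseline. Other alleles, primary cells and in vivo work each need a fresh test.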